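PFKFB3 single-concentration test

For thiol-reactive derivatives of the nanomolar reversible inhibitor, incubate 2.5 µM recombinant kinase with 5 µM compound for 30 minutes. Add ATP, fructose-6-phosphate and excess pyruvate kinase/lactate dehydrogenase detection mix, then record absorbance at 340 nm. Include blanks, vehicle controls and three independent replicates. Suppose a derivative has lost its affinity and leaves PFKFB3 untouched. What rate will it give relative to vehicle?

It will give essentially the vehicle rate, about 100% after blank subtraction and within replicate scatter. Untouched PFKFB3 makes ADP at its normal rate, and each ADP leads to oxidation of one NADH, so absorbance at 340 nm falls with the same slope.

The unused electrophile could in principle attack cysteines on pyruvate kinase or lactate dehydrogenase, but to mimic inhibition it would have to destroy enough activity to make detection rate-limiting. These enzymes miss the 30-minute preincubation and meet at most 5 µM compound during the read. Taking a rough rate constant of 1 to 10 M⁻¹ s⁻¹, generous for a typical inhibitor warhead without binding to assist it, only about 0.3 to 3% of an exposed cysteine would react in ten minutes. Even if every modification were inactivating, a detection mix supplied in excess would absorb a much larger loss without changing the slope. PFKFB3 still sets the rate, and the derivative correctly scores as inactive.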